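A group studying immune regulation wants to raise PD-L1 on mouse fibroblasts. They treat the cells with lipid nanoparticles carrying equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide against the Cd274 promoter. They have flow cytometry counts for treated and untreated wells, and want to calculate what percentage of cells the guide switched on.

Positive cells arise from baseline expression, guide-directed activation and guide-independent activation by excess MPH. At MPH dose m, write these approximately as B + S(m) + N(m). Subtracting untreated cells leaves S + N, so equal-mass data cannot establish guide activity. A matched scrambled MS2-loop guide gives B + N. Therefore S = targeting − scrambled.

Measure both while varying MPH alone, and choose the smallest m giving nearly maximal S with N near zero. Centre the series on a provisional dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1, since severalfold cuts leave a large excess.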